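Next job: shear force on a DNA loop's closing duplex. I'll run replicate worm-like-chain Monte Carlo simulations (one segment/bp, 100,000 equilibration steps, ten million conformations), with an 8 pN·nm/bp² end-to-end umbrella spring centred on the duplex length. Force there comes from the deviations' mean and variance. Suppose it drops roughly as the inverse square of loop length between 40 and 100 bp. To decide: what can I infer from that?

My readout responds to the slope of the chain's free energy with end-to-end distance, evaluated at the duplex length. Could the spring be supplying that slope? Its own force is zero at its centre, and for a nearly Gaussian distribution, kT times the mean deviation divided by the variance recovers the chain's force at that point. A stiffer spring shrinks the mean and variance together, so stiffness cancels. With kT near 4.1 pN·nm, I expect a width of roughly 0.7 bp, or 0.24 nm. The force would have to vary sharply and nonlinearly within that window to bias the estimate, and a smoothly bent chain of 40 to 100 bp should not do that.

What would I see with no bending stress? The spring alone would give no inverse-square trend. A distribution of scalar distances does contain a geometric contribution of 2kT/r, roughly 2 pN for a 10 bp duplex. That is noticeable for my longest loops, so I should state whether I include it. But it is constant at fixed duplex length, so it can shift the fitted exponent somewhat without creating the steep decline.

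Bending explains the decline naturally. The energy of a tightly bent rod scales as kT times persistence length divided by contour length, and differentiating with respect to end separation brings in another inverse length. My loops are all shorter than the usual persistence length of about 150 bp, so this is the regime I expect.

I can therefore infer that the model's shear force is dominated by elastic bending, with a 40 bp loop loading its closing duplex roughly six times as hard as a 100 bp loop. The exponent is approximate because thermal fluctuations and the finite end gap also contribute. This is a sound worm-like-chain prediction, while whether real DNA kinks and relieves that force at the shortest lengths is a question for experiment.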